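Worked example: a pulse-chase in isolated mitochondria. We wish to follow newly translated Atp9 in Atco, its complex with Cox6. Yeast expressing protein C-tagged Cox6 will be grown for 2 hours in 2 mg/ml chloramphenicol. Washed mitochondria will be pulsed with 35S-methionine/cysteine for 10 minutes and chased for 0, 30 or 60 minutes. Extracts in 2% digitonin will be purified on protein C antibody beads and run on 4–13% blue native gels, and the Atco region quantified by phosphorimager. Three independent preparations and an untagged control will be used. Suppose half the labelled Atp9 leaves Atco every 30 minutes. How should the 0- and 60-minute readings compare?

Sixty minutes is two half-lives, so the question is whether the handling distorts that decay. Chloramphenicol inhibits mitochondrial translation, and enough carryover would suppress labelling. However, it binds reversibly and you wash the mitochondria. The pretreatment also lets nuclear-encoded partners such as Cox6 accumulate, which should favour incorporation of new Atp9. Cox6 itself is made in the cytosol and stays unlabelled.

Continued entry of labelled Atp9 into Atco could flatten the decline, but it would need to replace a substantial share of what leaves. With an effective chase, such as excess cold methionine and cysteine plus puromycin, synthesis of labelled protein stops promptly, and nothing here suggests a large, slowly entering reserve.

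Digitonin could strip some complex, the calcium-dependent antibody may recover it incompletely, and Coomassie and the gel can attenuate the weak 35S emission. These losses should be proportionally similar at each time point and cancel in the ratio. Free Atp9 rings lack the tag, and your untagged control measures their sticking to the beads.

The background-subtracted Atco signal at 60 minutes should therefore be about 25% of the 0-minute reading, a fourfold drop, with the 30-minute reading near 50%.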